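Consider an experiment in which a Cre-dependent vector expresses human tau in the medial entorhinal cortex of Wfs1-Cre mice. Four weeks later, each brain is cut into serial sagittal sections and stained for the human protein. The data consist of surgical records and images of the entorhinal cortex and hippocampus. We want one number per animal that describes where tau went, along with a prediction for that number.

Transferred tau reflects the projections of the neurons that were actually transduced, and those are selected by needle position as well as by Cre. Reasoning from the driver alone omits position and always predicts CA1.

At AP −4.85 and ML +3.45 mm, injection at DV −3.3 sends tau to CA1 and largely spares the dentate gyrus. Injection at −3.7 sends it to the dentate, with less in CA1. Our number must therefore include both destinations.

In sections from about 0.9 to 3.2 mm lateral, let N count somata with at least twice the signal of negative neurons in the same image. Because the subfields differ in area A, define:

D = N(CA1)/A(CA1) − N(dentate)/A(dentate).

We predict positive D dorsally and, more tentatively, negative D ventrally. Opposite signs can cancel, so a pooled mean would partly reflect the mix of placements. It follows that we must classify injections by center and ventral extent, blind to D, and summarize each class separately.

The limited evidence establishes no ratio or sharp boundary, so calibrate both depths with a Cre-dependent reporter.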